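A disturbed cell can lose its identifying mark while staying exactly where it was. Take microglia, the immune cells of the brain. When they develop without the actin regulator Arp2/3, some shed much of their usual CD11b signal, for reasons unknown, and standard sorting risks excluding them.

Or take neutrophils, which release the enzyme myeloperoxidase while being isolated from blood. An analyser that recognises them by that enzyme then calls some of them monocytes. What these cases share is a mistaken identity, whatever its mechanism.

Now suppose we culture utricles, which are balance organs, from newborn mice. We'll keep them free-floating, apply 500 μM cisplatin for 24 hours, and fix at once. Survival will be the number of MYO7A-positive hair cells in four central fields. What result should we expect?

Again we are recognising disturbed cells by a molecule they may not keep. MYO7A is our myeloperoxidase, although an unstained cell here would be declared dead. I would suspect a low count that exaggerates the killing.

In neonatal mouse cochlear explants, this exposure makes MYO7A barely detectable in intact hair cells, probably by inhibiting protein synthesis, and staining largely recovers after 24 drug-free hours. Utricles need their own test. Count phalloidin-labelled bundles or cuticular plates above intact nuclei, then score MYO7A separately, both at fixation and in a parallel one-day washout. If fading is responsible, structural counts should exceed marker counts at first, and the gap should then close.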